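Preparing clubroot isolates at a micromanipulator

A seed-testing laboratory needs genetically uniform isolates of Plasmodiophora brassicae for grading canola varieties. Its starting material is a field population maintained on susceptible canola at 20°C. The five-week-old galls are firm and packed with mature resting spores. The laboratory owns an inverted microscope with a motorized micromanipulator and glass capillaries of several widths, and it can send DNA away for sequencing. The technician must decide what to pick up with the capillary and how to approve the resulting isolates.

Choose a capillary wide enough for a whole infected host cell. However precisely it is delivered, a lone spore seldom establishes, whereas the thousands inside one cell usually do. Their offspring are generally nearly pure, apparently because one genotype dominates the cell.

Save some gall for parental DNA. Shake the chopped remainder gently in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Aspirate sharply outlined cells that have no leaks or internal boundaries. Move each through fresh water drops until no loose spores remain, since these could introduce other genotypes.

Vortex each cell gently with small beads in 100 µL of water for about 12 minutes. Apply this to three six-day-old susceptible seedlings sharing a pot, and harvest five weeks later.

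Approve isolates individually, because an occasional one stays mixed. Sequence purified parent and isolate spores to about 40× or more, using identical filters that retain mixed calls. Accept isolates with about 1% mixed SNPs or less. Supporting evidence is limited to one laboratory.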